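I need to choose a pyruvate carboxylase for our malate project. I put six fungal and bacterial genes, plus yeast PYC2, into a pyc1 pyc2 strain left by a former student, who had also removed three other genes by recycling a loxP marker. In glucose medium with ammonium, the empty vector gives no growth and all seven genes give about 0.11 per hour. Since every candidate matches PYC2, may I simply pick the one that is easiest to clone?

Hold off until you have grown the original wild-type parent beside the PYC2 and empty-vector strains in that medium. Repeated loxP recycling can rearrange chromosomes. If such damage limits growth, every adequate enzyme stops at the same rate, and matching PYC2 tells you little.

Fit µ as the exponential-phase slope of ln(OD) against time, then calculate recovery = µ(PYC2 rescue)/µ(wild type). Plasmid burden costs some growth, so there is no strict pass mark. However, recovery near a third, with such diverse genes tied, makes the host suspect.

If Cas9 editing is routine for you, start a replacement now. Delete only PYC1 and PYC2 in a healthy parent, ideally your production strain, supplying aspartate to keep it growing. Cure the guide plasmids and repeat the controls. Restoring one of the student's other deletions could leave the real defect untouched.

Once recovery is good, retest all six candidates, because their present order may be noise. If they still tie, assay carboxylase activity in extracts. Measure malate and by-products before letting cloning convenience decide.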